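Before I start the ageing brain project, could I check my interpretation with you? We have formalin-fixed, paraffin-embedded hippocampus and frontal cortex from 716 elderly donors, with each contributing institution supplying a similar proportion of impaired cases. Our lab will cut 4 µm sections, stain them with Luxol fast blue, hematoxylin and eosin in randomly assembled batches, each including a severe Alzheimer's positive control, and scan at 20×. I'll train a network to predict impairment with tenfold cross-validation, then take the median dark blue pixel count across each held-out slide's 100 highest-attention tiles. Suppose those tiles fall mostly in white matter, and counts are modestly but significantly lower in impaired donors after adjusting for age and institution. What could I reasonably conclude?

Think about what the myelin goes through before you measure it. It sits through the terminal illness and postmortem delay, spends weeks or longer in formalin, and loses some lipid during embedding. Compact myelin is fairly durable, and enough protein-associated lipid survives to bind Luxol fast blue. Autolysis or very long fixation can weaken staining, but to create your result, these would have to differ systematically between impaired and unimpaired donors of similar age within an institution. Nothing you describe suggests that, and your balanced contributions and adjustment cover the likelier differences between brain banks.

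The myelin's most sensitive moment comes during differentiation, when a little extra time in lithium carbonate and alcohol strips out more blue. That variation could easily be as large as a modest biological effect. However, your sections are cut in one lab and assigned to batches randomly, so across 716 donors it should add scatter without favouring either group. The positive control will also reveal gross staining failures.

Finally, the myelin is counted only if the network selects its tile. Provided each donor's slides stay in one fold, that donor's diagnosis cannot influence the selection, so the association is not simply circular. The tiles are still an informative subset, though, and their difference need not represent all white matter. Because they lie mostly in white matter, where the blue comes chiefly from myelin, myelin is a likelier source of the difference than hematoxylin-stained nuclei.

You could reasonably conclude that impairment is associated with modestly reduced myelin staining in the predominantly white matter regions the model finds informative, after accounting for age and institution. That is consistent with myelin loss or white matter rarefaction. It would not establish that the change causes impairment, or distinguish primary demyelination from pallor secondary to axonal loss or small vessel disease.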